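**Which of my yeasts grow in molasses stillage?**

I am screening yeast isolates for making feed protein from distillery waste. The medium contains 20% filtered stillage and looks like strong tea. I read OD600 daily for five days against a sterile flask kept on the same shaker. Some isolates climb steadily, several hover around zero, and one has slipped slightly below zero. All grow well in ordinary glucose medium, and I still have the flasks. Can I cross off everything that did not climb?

Most people would re-zero on the sterile flask and discard whatever stays flat. That flask, however, only tracks color changes that happen without cells. If a yeast lightens the stillage, the lost absorbance can cancel modest growth or push the reading negative.

Give each culture its own blank instead:

1. Read a well-mixed sample against water.
2. Centrifuge it and promptly read the clear supernatant at the same dilution and path length.
3. Calculate cell OD = whole-culture OD − supernatant OD.
4. Process the sterile medium likewise to reveal precipitates.

Try this on your remaining flasks, then rerun the doubtful isolates, sampling from inoculation onward. Count a rise in cell OD beyond replicate noise as growth, and settle flat or borderline cases with cell counts.

Such fading has been described qualitatively for Clostridium thermocellum in poplar hydrolysate, which does not establish that your yeasts do it. Check whether their supernatants read below the sterile one, and verify the correction against counts. Until then, record those isolates as "no net OD600 increase; growth unresolved."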